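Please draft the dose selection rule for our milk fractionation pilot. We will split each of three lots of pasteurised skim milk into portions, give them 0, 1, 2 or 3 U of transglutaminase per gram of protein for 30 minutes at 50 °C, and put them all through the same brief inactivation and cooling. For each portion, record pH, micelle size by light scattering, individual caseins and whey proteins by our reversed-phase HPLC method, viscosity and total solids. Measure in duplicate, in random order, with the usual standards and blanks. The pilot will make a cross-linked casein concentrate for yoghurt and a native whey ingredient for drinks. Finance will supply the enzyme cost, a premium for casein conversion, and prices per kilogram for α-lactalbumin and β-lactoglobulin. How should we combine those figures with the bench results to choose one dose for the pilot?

The enzyme has a limited pool of easy targets. Flexible caseins should react first, while folded β-lactoglobulin is a poor substrate and α-lactalbumin somewhat more vulnerable. As accessible casein sites run down, each extra unit buys less conversion at the same cost and may consume more saleable whey. Pasteurised milk can also retain an inhibitor that blunts the lowest dose, so I should compare the four doses directly without fitting a line.

Heat damage is unlikely to distort the ranking, because every portion, including the zero dose, gets the same treatment. Splitting each lot takes care of differences in starting composition, and viscosity and micelle size should reveal troublesome linking between micelles.

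I am less comfortable attaching prices to the whey peaks. Milk holds about four times as much casein as whey protein, and cross-linked casein remains in the sample. If it elutes as a broad band beneath those peaks, even a small share could hide a whey loss or create an apparent gain that grows with dose. I cannot tell whether our gradient allows that, and neither standards nor duplicates would expose it. A denaturing preparation would also count damaged whey that we cannot sell as native. Precipitation at pH 4.6 should remove most of both interferences.

I will therefore measure the two whey proteins in each portion's pH 4.6 supernatant, correcting for dilution and precipitate volume, and estimate conversion from the loss of casein monomer peaks in the unfractionated portion against its lot's zero dose. Net value per tonne of milk will be the conversion premium, plus each soluble whey mass times its price and expected process recovery, minus enzyme cost. The pilot gets the dose with the highest mean gain over zero, provided it gains in all three lots and remains pumpable. If a lower dose trails by less than the duplicate scatter, I take that one, and if none pays, I recommend no enzyme.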